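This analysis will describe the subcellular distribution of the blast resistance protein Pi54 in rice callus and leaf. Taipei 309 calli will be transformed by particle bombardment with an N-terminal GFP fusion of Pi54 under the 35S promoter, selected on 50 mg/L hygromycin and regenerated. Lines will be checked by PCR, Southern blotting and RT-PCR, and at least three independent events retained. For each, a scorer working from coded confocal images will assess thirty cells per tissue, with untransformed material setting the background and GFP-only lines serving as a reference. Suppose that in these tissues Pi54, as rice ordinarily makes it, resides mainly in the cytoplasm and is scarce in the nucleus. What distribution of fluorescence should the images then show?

The fluorescence reports where the fusion is, so the reading depends on whether it goes where native Pi54 goes. GFP adds about 27 kDa and could interfere with the protein's role in resistance, but an inactive protein can still be correctly located. To change the images, the tag would have to mask a targeting signal, disrupt an interaction that determines location, or cause aggregation. An N-terminal tag is most troublesome for proteins that use that end to enter the secretory pathway, plastids or mitochondria. A cytoplasmic protein needs no such signal, since it is made in the compartment where it stays. GFP carries no targeting signal of its own, and its added bulk will slow passive entry through nuclear pores. There is therefore little reason to expect the tag to shift this distribution.

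Cell shape will govern the appearance. In vacuolated cells, the cytoplasm forms a thin peripheral layer with strands crossing the vacuole, while in dense callus cells it fills more of the outline. Free GFP is small enough to enter nuclei readily, so the reference lines should show both nuclear and cytoplasmic signal. Brightness may vary among events without changing the pattern.

In both callus and leaf, the Pi54 lines should show mainly cytoplasmic fluorescence above the untransformed background, around the cell periphery and surrounding the nucleus, with dark vacuoles and nuclei distinctly dimmer than in the GFP-only lines.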